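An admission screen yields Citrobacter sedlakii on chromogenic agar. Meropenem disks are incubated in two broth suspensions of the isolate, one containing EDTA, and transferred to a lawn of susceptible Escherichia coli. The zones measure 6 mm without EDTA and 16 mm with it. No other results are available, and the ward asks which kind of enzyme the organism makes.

Each zone reflects surviving drug, and roughly:

Drug destroyed = cell number × activity per cell × time.

With about 500 times an MIC test's cell density, even the chromosomal serine enzyme SED-1 may exhaust the disk. EDTA could reduce either activity or, though evidence is thin, cell number. These zones therefore cannot establish a metallo-β-lactamase.

Obtain carbapenem MICs and carbapenemase PCR, then repeat with imipenem and imipenem-relebactam disks alongside serine and metallo-enzyme controls. Recovery with relebactam supports a serine enzyme. Because true metallo-β-lactamase producers can show low MICs, negative PCR and ceftazidime-avibactam susceptibility, maintain precautions until inhibitor tests or sequencing settle the class.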